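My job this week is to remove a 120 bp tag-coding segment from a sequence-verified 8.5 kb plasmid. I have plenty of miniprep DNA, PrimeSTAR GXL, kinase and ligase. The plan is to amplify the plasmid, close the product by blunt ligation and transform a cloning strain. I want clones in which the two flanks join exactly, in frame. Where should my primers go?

I need to think about what the ends of this product must be. If I were amplifying the plasmid to read all of it, I would try a close inward pair. With this enzyme on a circle of this size, primers spanning about 130 bp give a short fragment and also the whole circle plus the overlap. That avoids the unread gap left by outward primers.

But I am going to ligate this product, and leaving out a stretch is the whole purpose. An inward pair across the tag would retain it and duplicate the overlap on closure. The usual outward design does exactly what I want.

I will put each primer's 5′ end on the first retained base on its side of the tag, pointing away from the deletion. After amplification, I will digest the parental plasmid with DpnI, purify the long product, phosphorylate it, ligate and transform. Then I will sequence candidate clones to check the junction, the reading frame and the rest of the construct. I am ordering outward primers.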